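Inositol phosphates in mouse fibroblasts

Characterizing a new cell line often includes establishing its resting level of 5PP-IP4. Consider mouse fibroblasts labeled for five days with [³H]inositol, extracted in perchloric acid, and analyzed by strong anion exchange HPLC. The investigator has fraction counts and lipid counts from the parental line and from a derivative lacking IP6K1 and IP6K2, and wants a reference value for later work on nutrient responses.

Matching a standard's retention time does not establish purity. An unidentified compound appears to travel with 5PP-IP4, so the full peak area overstates the pool. Discarding the peak is equally unwise, since most of it can depend on IP6Ks even without a treatment that blocks turnover.

First establish that the mutant has no detectable IP6K3, IP7 or IP8. Next, use standards to distinguish the 5PP-IP4 position from the preceding minor peak of I(2,3,4,5,6)P5 or its enantiomer. Give each its own integration window. The preceding peak increases on IP6K loss, and a shared window conceals the decrease in 5PP-IP4.

Express each area relative to lipid radioactivity, and calculate R, the mutant-to-parental ratio for the later peak, in three or more parallel labelings. The reference value is the normalized parental area multiplied by 1 − R. Record the remainder as unidentified.

The calculation assumes equal contaminant in both lines and runs low if the mutant has more. Because the supporting evidence is confined to one human line and one separation method, R must be determined afresh in mouse cells.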